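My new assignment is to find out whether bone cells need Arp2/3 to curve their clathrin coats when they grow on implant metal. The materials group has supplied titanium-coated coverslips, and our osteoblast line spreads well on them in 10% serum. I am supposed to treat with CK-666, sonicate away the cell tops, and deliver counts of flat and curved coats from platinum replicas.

A replica records whatever was on the attached membrane at fixation, including any actin the drug failed to remove. With 2–10% serum present, that includes extensive branched networks. Simply dosing my cultures could therefore make Arp2/3 look unimportant on titanium.

Once the cells have attached, I will give them about 18 hours in 0.1% serum. They will then get 200 µM CK-666 for 4 hours at 37°C in L-15 with 0.1% serum, in air. Partner coverslips will follow the same schedule with DMSO, or I would credit the drug with flattening caused by starvation. A third set stays in full serum.

These conditions have only qualitative backing, and I cannot assume they transfer to titanium. My first tally will be coats touching branched actin divided by all coats, for each set. I will trust a negative answer only if branches persist in controls and are missing from most treated coats.

If cells lift off, I will skip the overnight step, try 100 µM for 4 hours in 0.1% serum, and repeat that tally.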